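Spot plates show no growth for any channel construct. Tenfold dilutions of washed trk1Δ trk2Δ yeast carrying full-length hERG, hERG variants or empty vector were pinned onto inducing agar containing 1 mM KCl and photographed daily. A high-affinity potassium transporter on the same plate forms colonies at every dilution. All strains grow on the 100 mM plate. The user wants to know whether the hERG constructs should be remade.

The only strain growing carries a high-affinity transporter, which thrives on far less potassium than hERG requires. Expect hERG rescue near 5–10 mM KCl, with none at 1 mM. Keep the constructs, and pour plates at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM. Spot unmutated hERG beside empty vector, then use the concentration just below the onset of vector growth that separates them best. Agar can contribute potassium, and findings vary between laboratories, so verify the window on your own plates before scoring variants.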